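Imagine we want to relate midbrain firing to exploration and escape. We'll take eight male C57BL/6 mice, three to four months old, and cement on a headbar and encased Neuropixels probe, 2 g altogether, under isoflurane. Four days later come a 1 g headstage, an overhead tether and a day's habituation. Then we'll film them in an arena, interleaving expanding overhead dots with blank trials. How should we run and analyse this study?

Let's start with what the mouse carries. Three grams is roughly a tenth of an adult male's weight. That could slow him somewhat, but it would need to suppress running to defeat the study, which is unlikely with a supported tether. We can check recovery of weight and locomotion during habituation and delay any mouse that lags.

Next, we need the dots to evoke escape. Without a refuge mice often freeze, and repeated looms lose their effect. So we provide a shelter that admits the implant and cable, keep the tether from obscuring the screen, and use only a handful of widely spaced looms per session.

Finally, midbrain neurons respond to both vision and movement, so firing after a dot isn't automatically escape coding. Blanks alone won't separate these, but spontaneous runs and looms without escape will help.

We can go ahead with this design. We record ten minutes or so of exploration, then trigger dark looms or blanks in random order whenever the mouse enters the same zone away from shelter. We synchronise video, spikes and a screen photodiode, and score escape, freezing, latency and peak speed. After sorting, we check that units stay stable through fast runs and locate them histologically. We align firing to both stimulus and escape onset, compare escapes with speed-matched exploratory runs, and model firing using stimulus, speed, turning, shelter distance and trial number, with units nested within mice. Our conclusions will describe how firing tracks behaviour in tethered animals.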